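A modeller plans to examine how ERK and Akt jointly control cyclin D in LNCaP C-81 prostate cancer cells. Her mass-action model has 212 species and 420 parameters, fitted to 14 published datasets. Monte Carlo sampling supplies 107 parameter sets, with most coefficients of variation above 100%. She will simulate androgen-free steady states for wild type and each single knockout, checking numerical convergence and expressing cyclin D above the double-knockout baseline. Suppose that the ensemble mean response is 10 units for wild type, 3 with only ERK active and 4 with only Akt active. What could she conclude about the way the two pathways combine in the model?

The natural comparison is between the 10 units with both pathways active and the 3 + 4 = 7 expected if their contributions simply added. Because the double-knockout baseline has been subtracted, basal cyclin D isn't counted twice, and the excess is 3 units.

If that reading later proved wrong despite good convergence, I would look first at the averaging. With such loosely constrained parameters, some sets might depend on ERK and others on Akt. That mixture alone cannot create the excess, though. The mean of wild type minus the two single-pathway responses equals the same difference taken between their means, so if every set were additive, the means would be too. Provided the same 107 sets are used throughout, the excess is real. What averaging can hide is how widely it is shared, since ten sets with an excess of about 32 each would supply all of it. Uneven contributions are plausible here, although large parameter variation needn't mean equally variable outputs, because fitting constrains combinations of parameters. Calculating the excess for each set will show this without further simulation.

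The other possible slip is to read the excess as direct crosstalk. Two pathways acting separately on successive steps, such as transcription and translation, can multiply their effects. For example, a baseline of 4 would give totals of 7 and 8 for the single pathways, and multiplying those fold changes predicts 14, exactly 10 above baseline. This limits the mechanistic claim but leaves the departure from additivity intact.

She can conclude that, on average across the ensemble, ERK and Akt combine more than additively to support androgen-free cyclin D. Each sustains a partial response alone, and together they give about 43% more than the sum. She should report this as the model's prediction of synergy relative to additivity, alongside the fraction of parameter sets that show it.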